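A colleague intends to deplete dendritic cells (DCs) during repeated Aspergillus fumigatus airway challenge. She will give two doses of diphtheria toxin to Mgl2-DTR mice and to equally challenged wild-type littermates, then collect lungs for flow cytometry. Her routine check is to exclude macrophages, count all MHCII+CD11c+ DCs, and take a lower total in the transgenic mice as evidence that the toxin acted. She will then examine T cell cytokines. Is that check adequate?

Total DC counts are misleading when Cd11c.DOG mice receive daily toxin during fungal airway allergy. In those animals, CD64+ inflammatory DCs increase and cover up the loss of conventional DCs, which is why CD11c-directed depletion calls for separate subset counts.

Her receptor, however, is driven by Mgl2, and she will give two doses. With that treatment in this allergy model, total lung DCs fall and the masking does not occur. A lower total means what she takes it to mean.

She can follow her usual procedure.

1. Keep fungal exposure, toxin dosing and harvest time the same for both genotypes.
2. Digest the same portion of lung from each mouse in the same way, so that cell recovery is comparable.
3. Gate live, single leukocytes, exclude macrophages with markers such as MerTK and Siglec-F, and select MHCII+CD11c+ cells.
4. Calculate DC numbers by multiplying their fraction of live cells by the live cell count of the sample.
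5. Plot the number for each mouse and compare the transgenic group with the wild-type group.
6. Read a reduction as confirmation that the toxin acted. If there is none, check the toxin, dosing and genotypes before interpreting the cytokines.

For the T cell measurements, she should expect type 2 cytokines to decrease and type 17 cytokines not to. An undiminished IL-17 response would therefore be no reason to doubt the injections.

When writing up, she should describe the outcome as an effect of Mgl2-directed depletion. This line is narrower than a CD11c-driven one, but several other lung DC subsets also decline, so she should not claim that only Mgl2+ cells were affected. That limits the wording of her conclusion and leaves her check intact.

The plan is adequate for confirming toxin action, and she should go ahead with the total count as proposed.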